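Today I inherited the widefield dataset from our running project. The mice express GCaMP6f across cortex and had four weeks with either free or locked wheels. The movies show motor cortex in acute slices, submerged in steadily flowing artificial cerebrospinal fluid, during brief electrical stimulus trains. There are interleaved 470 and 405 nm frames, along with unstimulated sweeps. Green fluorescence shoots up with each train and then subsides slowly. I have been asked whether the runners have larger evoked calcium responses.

These slices have no circulating blood, and that decides how I read the waveform. I would distrust a sudden rise and slow fall if I were looking through cleared skull at a mouse starting to run. There, changing amounts of blood in the light path can generate that shape with GFP alone, and a 405 nm reference might not remove it. I would need matched GFP animals to interpret it.

Here the running happened before the tissue was cut, and no blood flow responds to the stimulus. I have no reason to request a GFP cohort for hemodynamics, so I will analyze these as ordinary evoked calcium signals.

I will subtract background, use the unstimulated sweeps to account for bleaching, and calculate ΔF/F = (F − F0)/F0 from the prestimulus baseline. Then I will measure peak and area in equivalent regions at equal stimulus strengths. After averaging slices within each mouse, I will compare the free-wheel and locked-wheel groups and report the difference with its confidence interval.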